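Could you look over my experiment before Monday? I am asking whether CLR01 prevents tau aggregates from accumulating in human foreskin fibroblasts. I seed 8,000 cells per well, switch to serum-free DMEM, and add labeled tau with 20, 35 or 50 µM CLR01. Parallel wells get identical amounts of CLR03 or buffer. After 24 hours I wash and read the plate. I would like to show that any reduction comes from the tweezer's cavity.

Run as written, this plate could tell you that a specific effect is nonspecific. All three CLR03 doses exceed about 16.7 µM, above which it can compromise fibroblasts in your conditions. CLR01 should be tolerated, so one set of wells could dim through true inhibition and the other through cell loss.

Begin with a viability plate at 8,000 cells per well in the same DMEM. Test each compound at 5, 15, 20, 25, 35 and 50 µM for 24 hours. Accept doses that keep both MTT signal and nuclei at 90% of buffer or better. You need your own curve because the evidence for that boundary is sparse.

Next, add 5 and 15 µM of both compounds to the tau experiment, provided they pass. These pairs answer your cavity question. Confirm that their CLR03 wells resemble buffer in cell number and fluorescence.

Keep your original CLR01 doses and test them against buffer, tracking viability alongside. CLR03 at 15 µM cannot serve as their matched control. Should tau fall only at unpaired doses, state that cavity dependence remains untested.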